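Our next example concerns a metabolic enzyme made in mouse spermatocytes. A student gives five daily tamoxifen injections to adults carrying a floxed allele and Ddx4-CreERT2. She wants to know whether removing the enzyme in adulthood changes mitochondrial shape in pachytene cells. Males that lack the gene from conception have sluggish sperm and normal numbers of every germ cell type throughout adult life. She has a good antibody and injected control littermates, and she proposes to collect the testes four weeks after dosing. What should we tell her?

Tell her to collect at four weeks, as she proposes. She should stain for the enzyme in each mouse, since recombination varies between animals, and compare mitochondria in enzyme-negative pachytene cells with those at the same stage in her controls.

Now, when would that wait worry us? It would worry us if spermatocytes needed the gene to survive. A protein can disappear from those cells in days, with no division at all. If they die and their deficient precursors cannot move up to replace them, the pachytene cells you find weeks later are largely the ones that Cre missed. For such a gene, you would sample every couple of days and harvest before numbers crashed.

But look at what we know about her enzyme. Males that have never had it keep all their germ cell types in normal numbers. Deficient cells therefore live and progress, and we have no reason to expect undeleted cells to take over. The extra weeks simply allow leftover enzyme to clear, so her ordinary schedule is a sound one.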